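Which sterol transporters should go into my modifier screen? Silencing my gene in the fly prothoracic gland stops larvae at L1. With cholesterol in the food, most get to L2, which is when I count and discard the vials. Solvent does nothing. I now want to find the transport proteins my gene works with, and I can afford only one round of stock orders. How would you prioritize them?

Best answer: Hold the order, because transport may be the wrong target. Even larvae short of many ecdysone enzymes commonly manage one molt on extra cholesterol.

Repeat the feeding, adding 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol and ecdysone groups, and see how far everything develops. Ask how closely each L3 percentage approaches ecdysone's.

Buy transporter stocks if cholesterol gives practically normal development. If rescue suddenly becomes complete at a later compound, screen around the conversion preceding it. If it improves bit by bit, favor shared regulators, but measure gland transcripts first, as that pattern is only suggestive.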